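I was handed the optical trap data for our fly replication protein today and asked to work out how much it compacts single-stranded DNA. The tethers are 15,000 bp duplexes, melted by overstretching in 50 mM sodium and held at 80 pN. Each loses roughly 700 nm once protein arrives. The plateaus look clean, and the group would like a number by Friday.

Before reporting anything, I need to remember that the peeled strand is probably still attached. If protein couples the strands, each carries 40 pN. A bare strand extends about 0.60 nm/nt at 80 pN and 0.55 at 40 pN, so I would lose roughly 0.05 × 15,000 = 750 nm with no compaction. That covers my signal, though it doesn't prove coupling. I'll tether one strand by both ends, digest the other, and repeat at the same force and salt, confirming occupancy. My compaction estimate will come from that substrate at several forces.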